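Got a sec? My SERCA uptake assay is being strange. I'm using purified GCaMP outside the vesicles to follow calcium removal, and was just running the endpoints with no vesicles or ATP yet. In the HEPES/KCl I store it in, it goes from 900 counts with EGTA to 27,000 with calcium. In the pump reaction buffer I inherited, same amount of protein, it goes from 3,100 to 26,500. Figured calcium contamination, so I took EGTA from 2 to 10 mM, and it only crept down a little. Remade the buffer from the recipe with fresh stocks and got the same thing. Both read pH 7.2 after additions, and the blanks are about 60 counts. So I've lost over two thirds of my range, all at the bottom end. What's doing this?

My bet is magnesium, assuming your recipe has the usual 5 mM or so. It can bind calmodulin's EF hands and may be lifting your variant's baseline. EGTA binds it only weakly, which fits the small drop, whereas five times more EGTA should have flattened a calcium signal.

To check, add the recipe's MgCl2 to your HEPES/KCl plus EGTA, and make some pump buffer without it. If the first rises toward 3,100 and the second falls toward 900, you have it. Quicker still, add EDTA a few mM above the magnesium to a high well, keeping the pH at 7.2 because chelation releases protons.

If that changes nothing, add the other ingredients to HEPES/KCl one at a time, starting with any detergent, glycerol or BSA, and replace whichever lifts the floor.

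SERCA needs magnesium, but ATP will bind much of it, so the real reaction may already have a lower floor. Aim for about 1 mM free, roughly 3 mM total with 2 mM ATP, and redo your endpoints and calcium calibration in that complete mix. Start reactions with premixed MgATP and run a control without vesicles, since ATP alone lowers free magnesium and calcium and can mimic uptake.

If the floor won't budge, nearly ninefold is still plenty for this assay once it's calibrated in the same buffer.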